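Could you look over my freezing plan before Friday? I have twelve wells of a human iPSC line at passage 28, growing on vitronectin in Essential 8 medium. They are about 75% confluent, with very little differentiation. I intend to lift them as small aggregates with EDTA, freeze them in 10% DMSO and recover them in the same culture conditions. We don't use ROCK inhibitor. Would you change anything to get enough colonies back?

Go ahead as planned. I would favor Accutase single cells over collagenase clumps if your line were adapted to inactivated human mesenchymal feeders without added bFGF. There, single cells can give more colonies, and bFGF hinders their recovery. Your cells are on vitronectin with no feeders, so the usual advice holds. Pipette as little as possible to preserve the aggregates, cool at about 1°C per minute and transfer to liquid nitrogen. Recover in complete Essential 8, including its bFGF, and thaw one test vial before discarding the running culture.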